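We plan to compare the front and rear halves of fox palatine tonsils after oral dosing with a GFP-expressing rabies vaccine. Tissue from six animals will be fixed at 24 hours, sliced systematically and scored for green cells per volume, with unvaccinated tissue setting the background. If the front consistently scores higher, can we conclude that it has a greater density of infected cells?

Best answer: You're counting a reporter in place of infection, which can mislead when infections have had time to outlast their label. In fox tonsils, that occurs from day 2, when some cells full of viral nucleoprotein lack GFP, probably because GFP is less stable. A region infected earlier could then look less infected.

Your tissue, though, is all fixed on day 1, when the two markers coincide. Green counts are a reasonable measure in both halves. Go ahead, analyse the paired densities with the fox as the replicate, and report a consistent excess as denser infection at the front at 24 hours.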